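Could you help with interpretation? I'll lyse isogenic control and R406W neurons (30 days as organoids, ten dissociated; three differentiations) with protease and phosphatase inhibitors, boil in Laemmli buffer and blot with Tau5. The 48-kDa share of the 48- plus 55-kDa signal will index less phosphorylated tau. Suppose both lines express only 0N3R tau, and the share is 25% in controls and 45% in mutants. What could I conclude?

In your young neurons, tau is continually being phosphorylated and dephosphorylated, and the fetal-type protein normally carries plenty of phosphate. Ten days after dissociation, the acute stress of that step should have passed. The sensitive interval is harvest, when energy depletion can strip phosphates and prolonged cooling can increase them. However, a 20-percentage-point difference would require substantially different handling of the two lines in each differentiation. With prompt, matched lysis, the inhibitors and boiling should preserve the state tau had in the cell.

Once in the gel, tau migrates according to both its length and its phosphorylation, so I considered whether the lower band could simply be a shorter protein. Splicing cannot explain it if both lines express only 0N3R. Cleavage would have to convert roughly an extra fifth of the measured tau into a fragment that happens to run at 48 kDa. Inhibitors limit cleavage after lysis, and although it can occur in living neurons, the familiar calpain fragments mostly run lower. Meanwhile, intact, lightly phosphorylated 0N3R is expected near 48 kDa, and phosphorylation readily slows it to about 55 kDa. The substitution itself should not redistribute signal between two bands at unchanged positions, and Tau5 binds the middle of the protein, far from residue 406.

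You could reasonably conclude that R406W neurons contain a larger share of less phosphorylated tau, 45% against 25%, or about 1.8-fold. That is plausible for a mutation beside the S396 and S404 sites, where it could alter kinase recognition. The result describes mobility-shifting phosphorylation at this developmental stage, without identifying the sites or showing what happens in aged brain. Lambda phosphatase should collapse the bands together as a simple confirmation, and phospho-specific blots would locate the change, bearing in mind that R406W can itself impair antibody binding near S404.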